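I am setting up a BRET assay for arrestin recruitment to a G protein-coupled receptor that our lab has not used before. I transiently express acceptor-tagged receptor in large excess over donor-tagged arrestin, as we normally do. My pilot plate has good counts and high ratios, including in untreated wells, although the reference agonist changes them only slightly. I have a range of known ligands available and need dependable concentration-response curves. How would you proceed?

Titrate the receptor plasmid downward about a thousandfold, with arrestin held constant, before running any curves. Your receptor may be constitutively active. If so, the customary excess puts arrestin on the receptor without ligand, and even a full agonist can look weak or inactive.

First, settle on a small amount of arrestin DNA that gives reliable light. A reasonable, though unvalidated, six-well screen pairs 100 ng with 1, 3, 10, 30, 100, 300 or 1,000 ng receptor DNA. Bring all mixtures to the same total with empty vector and include a donor-only transfection. Do not skip the lowest doses, because all the higher ones could be saturating.

Next, split each population among vehicle, saturating agonist and an inverse agonist. Read at a consistent time. Fifteen minutes suits P2Y1, but check the timing for your receptor. Then calculate the following quantities.

- BRET equals acceptor emission divided by donor emission.
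- Net basal BRET equals vehicle BRET minus donor-only BRET.
- ΔBRET equals ligand BRET minus vehicle BRET.

Let the opposing ligands guide your choice. Wherever the baseline is high, the inverse agonist pulls it down and the agonist adds little, you have too much receptor for agonist curves. Use the dose with the biggest repeatable positive ΔBRET, which will probably be low. For inverse agonist curves, stay high.

Before committing, make sure donor luminescence is level across the series and the baseline drops as receptor is withdrawn. Basal signal should saturate against the acceptor-to-donor expression ratio, unlike the shallow straight line from free acceptor. If your receptor senses nucleotides, remeasure the baseline with apyrase to look for released agonist. That cannot completely rule out local release or substitute for reducing expression.

Finally, receptors differ, and this approach rests on tagged P2Y1 in a single cell line. Titrate again for new constructs or cells, and seek another cause if a response is flat without an elevated baseline.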